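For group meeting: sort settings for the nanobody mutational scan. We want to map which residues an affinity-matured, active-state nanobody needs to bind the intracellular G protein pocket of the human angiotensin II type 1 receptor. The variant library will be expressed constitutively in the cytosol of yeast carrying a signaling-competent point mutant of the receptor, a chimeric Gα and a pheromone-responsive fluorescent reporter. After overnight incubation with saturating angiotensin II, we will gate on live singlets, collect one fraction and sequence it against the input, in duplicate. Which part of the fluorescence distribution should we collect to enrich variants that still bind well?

The natural expectation is that a good binder occupies the pocket, excludes the chimeric Gα and turns the reporter down. Saturating angiotensin II should supply the active conformation, and a cytosolic nanobody faces the correct side of the membrane. The reducing cytosol could destabilize some variants, but that mainly affects whether you read a loss as folding or contact. Live singlet gating removes most dead cells that would masquerade as dim binders.

What concerns me more is that you will record overnight reporter accumulation, and nothing you describe establishes that binding lowers it in this strain. Human receptors often fold and traffic poorly in yeast, and needing a point mutant suggests that this one may be marginal. A nanobody present throughout receptor synthesis could stabilize it and increase the amount available to signal. If occupancy is incomplete and the nanobody exchanges with G protein, that gain could outweigh competition, especially through an amplifying pathway. Good binders would then be brighter. High affinity favors blockade, but only if enough folded nanobody is present.

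Would the design reveal a reversal? Duplicates would agree either way, and one fraction compared with input would still give a plausible map, with the important residues scored backward. Stop codon variants could expose the problem, but only after you had sorted and sequenced.

I think inhibition is somewhat more likely, but I am not confident enough to fix a dim gate on mechanism alone. Before the sort, run the parent nanobody beside a nonbinding nanobody in the same vector and strain, with the same overnight treatment. Then collect roughly the 15 percent tail on whichever side the parent lies relative to the nonbinder: dim if it suppresses the reporter, bright if it enhances it. If the two overlap, neither tail is likely to report binding under these conditions.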